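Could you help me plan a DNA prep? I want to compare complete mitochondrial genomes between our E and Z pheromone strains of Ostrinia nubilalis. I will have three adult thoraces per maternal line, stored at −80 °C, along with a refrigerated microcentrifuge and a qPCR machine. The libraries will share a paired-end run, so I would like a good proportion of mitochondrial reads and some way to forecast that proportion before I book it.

Build your libraries from a 13,000 × g pellet, collected from the supernatant of a 6,000 × g spin. It is tempting to treat the first pellet after debris removal as the mitochondria, but in thorax preparations from this species the 6,000 × g pellet is loaded with nuclear DNA. The later pellet has hundreds of times more mitochondrial DNA relative to nuclear DNA. Your frozen material is suitable.

Set the centrifuge to 4 °C and give every spin 10 minutes.

1. Homogenize each line's three thoraces in 1 mL of chilled buffer containing 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8.
2. Put a little homogenate aside as your unenriched reference.
3. Spin the rest at 1,000 × g and move the liquid off the debris.
4. Spin that liquid at 6,000 × g. Pipette the supernatant into a clean tube, because this is the part you must keep.
5. Spin it at 13,000 × g.
6. Extract DNA from this final pellet and from the reference.
7. Run qPCR on both extracts for one mitochondrial gene and one single-copy nuclear gene.

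For each extract, calculate ΔCt = Ct(nuclear) − Ct(mitochondrial). Your enrichment is E = 2^(ΔCt of pellet − ΔCt of homogenate). If p is the mitochondrial read fraction without enrichment, the forecast is Ep/(1 − p + Ep). For example, if p were 0.006 and E were 60, you would forecast about 27 percent.

In this moth you can expect to go from below one percent to around a quarter of reads. The real share can fall somewhat short of the qPCR forecast, so book a little extra depth and submit the final-pellet DNA from every E and Z line.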